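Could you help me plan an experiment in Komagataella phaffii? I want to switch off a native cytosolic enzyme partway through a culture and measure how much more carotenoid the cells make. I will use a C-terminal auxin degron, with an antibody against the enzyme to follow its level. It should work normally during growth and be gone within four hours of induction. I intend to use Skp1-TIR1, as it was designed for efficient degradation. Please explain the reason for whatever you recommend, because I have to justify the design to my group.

A quick result from that one strain could mistake slow depletion for a weak effect on pigment, or an altered baseline for normal growth. In S. cerevisiae, the fusion takes about three hours to nearly clear C-terminally tagged cytosolic GFP, against two for plain TIR1. Its advantage is that it avoids plain TIR1's roughly 30% loss without auxin.

Why it is slower and less leaky is unknown, including whether it simply yields less working receptor. Tell your group that the advice rests on reporter behaviour, and that the ranking is not established for your enzyme or species. Tagged native enzymes can also alter phenotypes without auxin even with the fusion, and whether the tag or residual leak is responsible is unresolved.

Prepare an untagged strain and tagged strains with no receptor, plain TIR1 and the fusion. Compare enzyme, growth and pigment before induction. If the tag alone disturbs them, try another tag or terminus. Any additional enzyme loss with a receptor is leak. Then add auxin to all four and follow the enzyme through four hours.

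Use plain TIR1 if it clears in time with acceptable leak. If it leaks too much, use the fusion, provided that it preserves the enzyme and meets your deadline.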